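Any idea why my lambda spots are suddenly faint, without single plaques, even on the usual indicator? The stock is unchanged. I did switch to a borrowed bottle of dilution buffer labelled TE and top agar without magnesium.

The likeliest cause is the loss of magnesium, and both of your changes push that way. Lambda needs magnesium to keep its head stable and to infect efficiently, while the EDTA in TE strips it away and can inactivate the particles. Your undiluted stock should be fine provided no TE went into it.

For the next attempt, I would do the following:

1. Discard the TE dilutions, since adding magnesium will not revive burst particles. Make a fresh tenfold series in SM buffer, which is 50 mM Tris-HCl at pH 7.5, 100 mM NaCl, 8 mM MgSO4 and 0.01% gelatin. LB with 10 mM MgSO4 will do for same-day use.

2. Restore 10 mM MgSO4 to the top agar by adding 1 ml of sterile 1 M stock per 100 ml. Use about 0.7% agar, cooled to around 48 degrees.

3. Grow the indicator in broth with 0.2% maltose and 10 mM MgSO4. Maltose induces the LamB receptor, whereas glucose represses it.

4. Pour 100 microlitres of fresh culture in 3 ml of top agar and spot 5 microlitres of each dilution, down to 10^-8. Let the spots dry fully so they don't run, then incubate overnight at 37 degrees.

To see which change mattered, spot both a fresh SM series and a fresh TE series on two lawns, one with magnesium and one without. If the TE series is poor on both, the buffer is responsible. If both series are poor only without magnesium, it is the agar. You may well see both effects, with SM on magnesium agar looking normal.

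If even that combination fails, restreak the indicator from the freezer and test it with another lambda stock that is known to work. Should that stock plaque normally while yours does not, plate yours at low dilution, pick a plaque and grow a fresh lysate.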